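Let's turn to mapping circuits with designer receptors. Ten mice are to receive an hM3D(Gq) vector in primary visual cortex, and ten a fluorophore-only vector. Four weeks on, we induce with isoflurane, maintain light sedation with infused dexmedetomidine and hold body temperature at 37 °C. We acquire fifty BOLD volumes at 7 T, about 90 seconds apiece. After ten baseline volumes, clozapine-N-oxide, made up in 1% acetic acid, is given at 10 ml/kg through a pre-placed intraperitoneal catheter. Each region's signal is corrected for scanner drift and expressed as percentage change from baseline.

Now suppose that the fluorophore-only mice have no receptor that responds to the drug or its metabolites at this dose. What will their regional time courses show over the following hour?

With no responsive receptor, we might expect flat traces, but we must also ask whether the injection is itself a stimulus. The catheter spares us a needle prick, and about 0.25 ml of warm saline would cause a brief disturbance at most. Our vehicle, however, is 1% acetic acid, roughly 170 mM with a pH near 3. At 10 ml/kg intraperitoneally, that is essentially the writhing test for visceral pain. Dexmedetomidine provides some analgesia, but at light sedation we cannot count on it to abolish nociceptive input, blood pressure changes or abdominal movement. Drift correction will not reliably remove a response that begins at injection.

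The hM3D(Gq) mice receive the same irritant, so we could mistake its effects for circuit activation. We should switch to water-soluble clozapine-N-oxide dihydrochloride in buffered saline and compare the groups directly.

As designed, the controls will probably depart from baseline within the first few volumes and stay disturbed for tens of minutes, plausibly in thalamus and somatosensory, insular and cingulate cortex, with widespread circulatory and motion effects superimposed.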